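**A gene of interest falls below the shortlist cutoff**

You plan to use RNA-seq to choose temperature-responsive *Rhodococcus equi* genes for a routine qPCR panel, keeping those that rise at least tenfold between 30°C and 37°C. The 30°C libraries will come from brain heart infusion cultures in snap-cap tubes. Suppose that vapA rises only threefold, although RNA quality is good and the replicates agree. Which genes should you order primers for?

**Likely cause:** The baseline may already be induced. Some plastic culture tubes activate vapA at 30°C. Strongly inducing polypropylene gives about 70 times the transcript level of glass, enough to compress a 200-fold temperature difference to about three. Replicates can share this bias, and deeper sequencing will not remove it.

**Remedy:** Rebuild the comparison in glass before selecting genes.

1. Prepare overnight starters in glass at 30°C and pH 7.
2. Dilute each to OD600 0.1 in paired glass tubes holding 3 mL of brain heart infusion.
3. Shake the pairs for 18 hours at 200 rpm, one tube at each temperature.
4. Confirm a vapA difference of roughly 200-fold by RT-qPCR, then sequence.

Before using the snap-cap lot again, compare at least three of its tubes with three glass tubes at 30°C, using a shared starter and a 37°C glass control.

**Choosing the panel:** Do not rescale the old counts. The 70-fold figure applies to vapA in strongly inducing tubes, and effects beyond its VirR/VirS regulatory pathway are unsettled. Apply your cutoff to the glass-grown data and order primers from that list.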